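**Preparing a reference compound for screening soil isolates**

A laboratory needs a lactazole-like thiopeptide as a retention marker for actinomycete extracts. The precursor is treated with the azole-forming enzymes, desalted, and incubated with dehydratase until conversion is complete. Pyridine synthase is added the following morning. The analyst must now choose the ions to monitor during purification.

Dehydration finished before any ring-closing enzyme was present. Even normally spared serines can react under these conditions, despite correctly installed azoles, so monitoring only the natural mass may miss most of the product. Count every free serine, and subtract 18.011 Da from the natural mass for each one normally retained. Extract that mass, the natural mass and one water either side. Supplying dehydratase and synthase together after the azoles can instead leave one water too many. For a native marker, combine all enzymes initially. Pathways differ, so compare all three schedules.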